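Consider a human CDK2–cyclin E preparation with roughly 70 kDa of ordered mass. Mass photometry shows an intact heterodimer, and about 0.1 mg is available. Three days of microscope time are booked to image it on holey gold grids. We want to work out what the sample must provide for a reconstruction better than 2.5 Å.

The customary plan is to freeze in plain buffer and tilt if necessary, but tilting cannot fully replace missing views. The reason follows from the geometry.

Each image supplies one central plane of Fourier space. CDK–cyclin particles can nearly all present one face, probably by adhering to the air–water interface, so their planes coincide. Tilting by θ, with random in-plane rotations, sweeps those planes through latitudes −θ to +θ. That band covers 4π sin θ of the sphere's 4π steradians, so the sampled fraction is sin θ. At 30°, half remains empty however many images we take, and the effective ice is thicker.

The particles themselves must therefore turn. Before freezing, combine 0.4 mg/mL complex with 200 µM of the lysine-rich, 21-residue cryo-EM additive peptide resembling cyclin B1's amino terminus. It may compete for the interface, although this is unproven and experience is limited. Screen at least 500 movies each with and without peptide, refine in 3D, and compare angular distributions and directional resolution. Commit the three days only when coverage is broad and the density is unstreaked.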